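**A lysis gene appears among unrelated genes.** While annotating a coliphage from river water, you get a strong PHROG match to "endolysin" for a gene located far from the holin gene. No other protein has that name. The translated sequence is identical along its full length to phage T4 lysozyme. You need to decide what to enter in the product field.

Changing this name to "uncertain" because of its position would discard a sound assignment. A family label should be overridden when a duplicated role, neighboring genes and structural matches point elsewhere. That happens with Kuttervirus phrog_800, called a small terminase in September 2021 but probably a deoxynucleoside kinase. Here the protein is identical to T4 lysozyme, whose activity and structure are experimentally established, so its function does not depend on a family's name. Phage genomes are mosaic, and location alone is no objection. Enter "endolysin" and continue.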